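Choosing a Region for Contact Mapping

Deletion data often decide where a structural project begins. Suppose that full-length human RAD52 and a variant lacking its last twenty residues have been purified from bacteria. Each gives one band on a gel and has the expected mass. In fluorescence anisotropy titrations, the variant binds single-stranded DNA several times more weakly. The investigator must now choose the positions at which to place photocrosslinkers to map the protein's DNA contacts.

A hasty choice would put every crosslinker in a tail that may never touch DNA. Recombinant RAD52 can form both open and closed rings, which match by SDS-PAGE, intact mass and circular dichroism. Closed rings can bind roughly tenfold more weakly and lack stimulation by RPA, and C-terminal deletions can enrich them.

For independent forms and trace DNA, with open fraction f,

1/Kd(apparent) ≈ f/Kd(open) + (1−f)/Kd(closed).

A fall in f can therefore weaken binding severalfold without removing any contact.

Before choosing positions, run each protein on a high-resolution cation exchanger in 25 mM HEPES pH 7.0 with reductant, using 0.2–0.6 M NaCl. Open rings elute first, but deletions alter charge, so identify the peaks by electron microscopy class averages. Laboratories differ in what they obtain, and your preparations may contain only closed rings.

Then repeat the titrations with matching forms, preferably open, at equal ring concentrations, counting ten subunits per open ring and eleven per closed. If the defect vanishes, the tail probably governs ring opening. If it persists, testing the tail for direct contacts is justified.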